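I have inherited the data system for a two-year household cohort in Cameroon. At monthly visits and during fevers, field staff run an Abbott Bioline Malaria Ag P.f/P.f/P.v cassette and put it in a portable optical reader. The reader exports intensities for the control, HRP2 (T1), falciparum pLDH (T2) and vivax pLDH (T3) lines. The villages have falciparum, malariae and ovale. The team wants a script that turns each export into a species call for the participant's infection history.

Mapping each channel to its printed species would be easy, but the reader only measures what the antibodies bind. T2 seems to pick up most malariae and ovale infections, probably through shared pLDH epitopes, while the other test lines stay blank. A simple mapping would write false falciparum episodes into people's histories. This is what I need to set up.

1. I'll require a valid control and store all three lines separately. Staff will collect a dried blood spot before any treatment.

2. T2 alone will return "malaria positive, species unresolved". This is the essential branch. It adds a malaria episode but no falciparum episode, not even a pending one.

3. T1, with or without T2, will return falciparum, and T3 alone will return vivax. Neither rules out a second species, and a negative test can miss malariae or ovale.

4. I won't use intensity to separate species. A modest malariae infection can give a darker T2 than a heavy falciparum infection.

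5. An unresolved call will prompt immediate treatment under national guidelines, with falciparum covered.

6. Its blood spot will go for PCR covering all four species, with expert microscopy as the alternative for identification. Only PCR-confirmed falciparum can enter deletion testing. Ovale will trigger a return visit to assess relapse prevention.

For planning, the falciparum share of T2-only calls is roughly dF / (dF + 0.86M + 0.8O). F, M and O count detectable single-species falciparum, malariae and ovale infections, and d is the fraction of falciparum showing T2 alone.

Those coefficients rest on little evidence, and experience elsewhere is mixed. Our monthly visits will also find low-density infections, which may cross-react less. I'll request PCR across all patterns, work out specificity for each non-target species, and substitute our own rates. Any report issued before confirmation will show falciparum positivity both without and with the unresolved calls.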